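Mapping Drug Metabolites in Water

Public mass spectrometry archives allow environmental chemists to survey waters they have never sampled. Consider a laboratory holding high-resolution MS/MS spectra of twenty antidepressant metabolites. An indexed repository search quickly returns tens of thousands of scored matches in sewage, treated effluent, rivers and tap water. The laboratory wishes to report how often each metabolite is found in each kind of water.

At this stage the matches are only candidates. The index holds simplified spectra, and an unrelated compound can score well once its distinguishing peaks are gone. Where a few common fragments dominate, false candidates may far outnumber good ones. Tallying the reported scores, even after inspecting some by eye, can thus exaggerate contamination.

Every candidate must be scored again from the deposited scan. Obtain that scan through a spectrum resolver, and omit the candidate if retrieval fails. Scale both unfiltered peak lists alike and pair peaks within 0.02 Da, using each only once. The cosine is Σ(aᵢbᵢ)/√(Σa² × Σb²), where the products cover paired intensities and the squares cover every peak. A reasonable initial rule accepts values above 0.7 supported by at least three ions.

Report the proportion accepted for each metabolite separately, since losses vary too much for a blanket adjustment. Only accepted matches should be linked to water type. They still need standards for confirmation, and because trace compounds often give noisy spectra, a rejected match does not show that the water is clean.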